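A vaccine candidate that shows no particles by light scattering is easily written off. Yet an antigen fused to a self-assembling peptide can look unassembled and still raise far more antibody than the antigen alone, possibly because it assembles weakly in tissue.

Biophysicists run a similar risk when they time rotary molecular motors by watching attached beads. Keeping only tidy circles discards many working motors whose tracks are blurred, and can favour slow ones. In both fields, a picture of the ideal specimen becomes an entrance requirement.

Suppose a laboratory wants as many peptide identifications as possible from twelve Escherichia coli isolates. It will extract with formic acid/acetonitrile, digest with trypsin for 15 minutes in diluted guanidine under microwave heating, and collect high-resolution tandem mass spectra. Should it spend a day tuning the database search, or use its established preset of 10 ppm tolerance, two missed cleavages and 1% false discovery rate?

The preset has an entrance requirement too, and such rules fall hardest on real cases that depart from the ideal. Here the ideal is a well-cut peptide. One retaining three uncut sites is turned away like the unassembled vaccine or the blurred rotor: its sequence is never scored, and a good spectrum passes for junk.

After this brief, hot digestion, heavily miscleaved peptides can be the majority. Allowing five missed cleavages typically yields about 2.4 times as many peptides at the same false discovery rate, so spend the day. Because a restricted search cannot display what it excludes, first plot the masses of all fragmented precursors, identified or not. Admit peptides up to about 6,000 Da, with length and charge limits to match. Then search representative runs at limits of two through five, go higher if counts are still climbing, and adopt the smallest limit near the plateau.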